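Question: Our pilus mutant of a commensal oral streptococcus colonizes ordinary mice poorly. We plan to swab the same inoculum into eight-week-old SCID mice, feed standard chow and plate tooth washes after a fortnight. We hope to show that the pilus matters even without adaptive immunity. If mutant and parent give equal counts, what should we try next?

Best answer: You would be judging a component by one outcome in an unusually easy setting. Outcomes that top out can stay normal despite heavy underlying losses. Old mouse ears, for instance, can emit nearly youthful sounds with many of the responsible hair cells gone, possibly because the survivors suffice.

Your inoculum might let even a poor binder fill the available surface, making the pilus seem useful only against immunity. Borrelia can catch up in SCID mice, though your species needs its own check.

Titrate in the SCID animals before interpreting a tie. Run both strains at the usual inoculum and at least one tenfold lower. If they separate where the parent still colonizes reliably, confirm with about ten new mice per group, including a complemented mutant. Otherwise, report the range tested.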